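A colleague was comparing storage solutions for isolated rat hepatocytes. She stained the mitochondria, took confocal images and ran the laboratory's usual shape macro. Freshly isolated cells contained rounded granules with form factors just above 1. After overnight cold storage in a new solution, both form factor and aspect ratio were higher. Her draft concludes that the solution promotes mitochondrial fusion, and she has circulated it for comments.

Obtain an independent measure of mitochondrial size before keeping that conclusion. Fix fresh and stored hepatocytes for transmission electron microscopy at the times used for fluorescence imaging. Measure the longest distance across each profile, starting with 100–150 profiles per condition from several rats. Examine the distributions and each animal's mean, because a single slice rarely captures an organelle's full length.

The draft's difficulty is its rounded baseline. Form factor, perimeter²/(4π × area), equals 1 for a circle and climbs with almost any distortion. A granule constricting into two daughters therefore scores higher, reaching 2 for an ideal pair of equal touching circles. That pair also has a higher aspect ratio, so the second index offers no confirmation. Confocal optics may display it as one rod.

If stored cells have smaller profiles, the draft should say "consistent with fragmentation." If they have longer profiles and unbroken tubules, it can report elongation. Evidence for the reversed reading is limited and comes from macrophages, so the hepatocyte measurements must decide. For now, "less circular" is justified.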